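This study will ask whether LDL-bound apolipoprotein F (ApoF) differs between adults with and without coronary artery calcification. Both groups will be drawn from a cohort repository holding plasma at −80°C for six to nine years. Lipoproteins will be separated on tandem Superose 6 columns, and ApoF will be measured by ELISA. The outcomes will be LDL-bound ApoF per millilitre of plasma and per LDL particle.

The conventional analysis counts only ApoF in the LDL fractions, which would miss most of the LDL-bound pool in samples this old. Bench experience is that this peak loses about a fifth of its ApoF by six months at −80°C and retains very little after long storage, while a peak of about 96 kDa emerges. Plasma frozen for at most two months would be preferred but is unavailable. The primary measure will therefore be calculated as follows.

**Estimated LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF.**

This formula assumes that the new peak derives from LDL, which is likely because the 470 kDa HDL-associated pool appears stable.

Groups will be matched for storage duration and anticoagulant. One of the oldest samples will be run beside fresh plasma in the same anticoagulant. Neither will be hypertriglyceridemic, since LDL in such plasma may lack detectable ApoF. A 96 kDa peak confined to the stored sample will support the formula. Its absence, with clearly measurable ApoF remaining on LDL, would favour using the LDL peak alone.

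Lipids will be measured before thawed plasma is filtered at 0.45 µm, because filtration preserves ApoF but removes up to half the triglyceride. A 500 µL load will be separated into 1 mL fractions. Cholesterol will identify LDL, and size standards will identify the 96 kDa region. ApoF will be assayed from before LDL until after albumin, with peaks divided at the valleys and quantified by totalling concentration times fraction volume. The three peaks should together contain about 90% or more of the loaded ApoF, although this does not establish the new peak's origin.

The two-peak sum will be divided by 0.500 mL for concentration. For the per-particle outcome, the sum in moles will be divided by moles of apoB across the entire LDL peak. Because summing is not shown to recover pre-storage values, both outcomes will be reported as estimates.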